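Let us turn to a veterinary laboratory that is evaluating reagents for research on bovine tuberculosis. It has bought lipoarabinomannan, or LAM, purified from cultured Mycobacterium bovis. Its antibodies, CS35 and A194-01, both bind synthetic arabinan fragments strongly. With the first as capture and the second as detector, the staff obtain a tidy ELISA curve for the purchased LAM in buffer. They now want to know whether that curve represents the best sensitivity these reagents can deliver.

That curve arises as antibodies find accessible tips on LAM's branches. The bacterium decorates many of those tips with esters such as succinate, right where an antibody would sit. Strong binding to bare synthetic fragments therefore tells you little about how many natural sites are available.

So take the esters off. Dilute alkali does this and leaves the sugar chains intact, and you can expect the plateau to arrive at something like an eighth to a tenth of the concentration. You might object that we also lose the fatty acids of the anchor. We do, and if you coated the product straight onto plastic, you would think you had ruined it. Here CS35 holds the carbohydrate, so you still come out ahead.

At the bench, divide your stock in two. Give one tube an equal volume of 0.5 N sodium hydroxide at 37 °C. Two hours is customary, but test 30 and 60 minutes too, and use the briefest fully effective treatment. Add equimolar acid and desalt. Handle the second tube alike, except that its acid and base meet before touching the LAM. Measure carbohydrate in both and equalize them.

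Next, coat with CS35 at 10 µg/mL and block with 1% BSA. Make doubling dilutions in PBS from 12.5 ng/mL, carrying the treated sample four wells further, and extend either series if it lacks a flat end. Allow 90 minutes at room temperature. Apply biotinylated A194-01 at 250 ng/mL, then streptavidin-HRP, then substrate, washing between additions.

Fit the curves. Native EC50 over treated EC50 is your gain, while the detection limit comes separately from the mean blank plus three standard deviations. If nothing moves, check recovery and look for leftover succinate by proton NMR around 2.4–2.6 ppm.

Remember that masking is the likely explanation, and breaking up aggregates may also help. The evidence is narrow, so verify the gain with your preparation, and assume nothing about cattle serum or urine.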